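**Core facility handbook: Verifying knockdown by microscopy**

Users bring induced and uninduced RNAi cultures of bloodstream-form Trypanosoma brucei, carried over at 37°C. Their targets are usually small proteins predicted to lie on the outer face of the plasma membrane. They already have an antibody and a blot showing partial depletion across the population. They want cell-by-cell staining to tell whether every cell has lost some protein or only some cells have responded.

The usual approach is to fix cultures while still warm, but that can mimic complete knockdown. At 37°C, formaldehyde apparently cross-links the variant surface glycoprotein (VSG) coat over shorter proteins. Triton leaves this barrier intact, and VSG and tubulin controls still stain.

1. **Cool both cultures first, because this matters most.** Add five volumes of ice-cold PBS, pH 7.5, with 10 mM glucose and 40 mM sucrose. Glucose discourages VSG shedding.
2. **Pellet at 4°C and wash cold.** This removes serum without rewarming.
3. **Resuspend cold and fix at 0°C for 10 minutes.** Use an equal volume of chilled 6% paraformaldehyde. This probably preserves gaps for antibodies.
4. **Wash twice and settle on poly-lysine.** This clears fixative and anchors the cells.
5. **Block for an hour, then stain.** Use 5% BSA with 0.1 M methylamine to limit background.
6. **Score depletion only if uninduced cells stain.** Include ISG-70, a coat-shielded protein, to verify antibody access.

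Evidence covers very few proteins, so try each new target at both fixation temperatures.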